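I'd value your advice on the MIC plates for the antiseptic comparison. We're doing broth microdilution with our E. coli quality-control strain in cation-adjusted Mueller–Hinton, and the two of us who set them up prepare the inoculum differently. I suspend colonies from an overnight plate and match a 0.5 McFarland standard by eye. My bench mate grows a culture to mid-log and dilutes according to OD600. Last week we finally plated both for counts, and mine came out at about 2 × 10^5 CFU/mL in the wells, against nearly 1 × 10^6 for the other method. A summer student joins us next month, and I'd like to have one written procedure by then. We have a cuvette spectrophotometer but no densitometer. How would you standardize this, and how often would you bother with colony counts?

I'd standardize on colony suspension, with the turbidity set on your spectrophotometer. It's a standard CLSI and EUCAST method, and it saves the student from timing a culture. The target is 5 × 10^5 CFU/mL in the well, with 2 to 8 × 10^5 acceptable, so yours was borderline low and your bench mate's slightly high.

Suspend three to five colonies from an 18 to 24 hour nonselective plate in saline, vortex well, and adjust to an OD625 of 0.10 (0.08 to 0.13) in a 1 cm cuvette. Dilute 1:100 in broth, then add 50 µL to 50 µL of double-strength antiseptic, ideally within 15 minutes. Because spectrophotometers differ, count three independent preparations first, adjust the dilution to hit the target, and write that figure into the procedure.

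For counts, take 10 µL from the growth control immediately after inoculation, mix it into 10 mL of saline and spread 100 µL. Expect about 50 colonies, and accept 20 to 80.

Count every run for the student's first three to five, then monthly and whenever a control MIC drifts. I'd also count any run going into the final comparison, since it costs one plate and antiseptic MICs can shift with inoculum. If your existing results compare antiseptics set up by different people, repeat the close calls from a shared suspension.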